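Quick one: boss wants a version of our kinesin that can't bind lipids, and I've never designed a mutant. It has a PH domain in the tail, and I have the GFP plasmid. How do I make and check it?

Mutate one or two basic residues in the PH domain's lipid pocket, then check that the protein loses binding but still folds. Search the literature first, because kinesins such as KIF1A and UNC-104 have published PH mutants you could copy and put through the checks below.

Otherwise, overlay the AlphaFold model on a PH structure with a bound inositol phosphate, and align a few orthologues. Look for conserved lysines and arginines pointing into the pocket, usually in and around the loop between the first two beta strands. I'd make four versions: the best arginine changed to alanine, a nearby lysine changed to alanine, the double alanine mutant, and a stronger one with both changed to glutamate. A PH deletion is a useful comparison, though it can remove protein interactions too.

Use a Q5 site-directed mutagenesis kit, with primers and annealing temperature from NEBaseChanger. Start with about 10 ng of plasmid and run 25 cycles at 30 seconds per kb, then follow the kit's ligation and transformation steps. Send three colonies for whole-plasmid sequencing. Kinesin plasmids are large, so if the PCR struggles, order the mutant region as a synthetic fragment and clone it in.

Transfect wild type and mutants side by side, blot for full-length GFP protein, and compare localisation in similarly dim cells. You may see less on vesicles, possibly with accumulation at the cell tips. Full-length kinesins are often autoinhibited and diffuse, so compare tail-only constructs if the wild type shows no clear pattern.

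The direct test is to purify the wild-type and mutant PH domains from bacteria and spin them with liposomes. Try 1 µM protein and 0.5 mM PC liposomes, with and without 5% of the relevant phosphoinositide, at 100,000 g for 30 minutes, including a no-liposome control. PI(4,5)P2 is a sensible first guess. Keep the mildest mutant that stays in the supernatant while wild type pellets, and that melts like wild type in a thermal shift assay. Apparent pocket residues sometimes support protein binding, so check by co-IP that it keeps any known partners of the PH domain before attributing lost localisation to lipids. Allow four to six weeks altogether.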